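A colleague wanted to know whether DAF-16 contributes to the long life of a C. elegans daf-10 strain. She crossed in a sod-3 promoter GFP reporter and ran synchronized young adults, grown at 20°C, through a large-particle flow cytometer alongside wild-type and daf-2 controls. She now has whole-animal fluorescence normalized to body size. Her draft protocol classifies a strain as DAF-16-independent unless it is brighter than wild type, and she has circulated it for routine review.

The classification rule needs to change. Young daf-10 adults can leave sod-3 and mtl-1 uninduced even though their longevity largely requires daf-16. Their DAF-16-like signature consists mostly of lowered repressed targets, which a sod-3 reporter cannot show on any instrument. A bright daf-2 control establishes only that the reporter works. I recommend the following steps.

1. Collect RNA and measure the repressed targets dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5 by qRT-PCR. This is the most important change. Expect decreases of roughly two- to fivefold.

2. Include sodh-1 as a less certain induced candidate. Retain sod-3 and mtl-1 for comparison with daf-2, without requiring them to rise.

3. Use several reference genes and at least three biological replicates. Calculate log2 fold change as −ΔΔCt and average each class separately. A coherent fall in repressed genes is consistent with activation even if fluorescence is unchanged.

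4. Resolve the cause genetically. Many of these genes respond to pathogens and several need DAF-12 for repression, so hold bacterial conditions constant and measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds. Compare each double mutant with its single null. Attribute a change to DAF-16 only if it shrinks without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

5. If the panel is flat, profile genome-wide. Test raised and lowered genes separately against several independent DAF-16 lists, plus DAF-12 and pathogen-response lists, using hypergeometric tests. Chance overlap is nK/N for n changed genes, K targets and N measured genes. Confirm new markers by qRT-PCR.

6. Measure lifespan with each factor removed, because expression does not establish function. DAF-12, for example, is needed for some daf-10 expression changes but not for longevity.

These markers rest mainly on one allele at one age, so revalidate them in this strain. Whole-animal measurements also cannot exclude induction in a few tissues.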